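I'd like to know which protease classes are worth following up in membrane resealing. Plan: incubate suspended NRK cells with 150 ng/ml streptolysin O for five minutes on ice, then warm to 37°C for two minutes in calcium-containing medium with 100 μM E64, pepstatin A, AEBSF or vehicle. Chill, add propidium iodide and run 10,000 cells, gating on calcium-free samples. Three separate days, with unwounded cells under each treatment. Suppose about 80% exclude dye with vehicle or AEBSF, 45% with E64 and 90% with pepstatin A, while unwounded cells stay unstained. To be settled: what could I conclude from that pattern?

Your unwounded controls argue against simple inhibitor toxicity, so the main question is whether the differences reflect resealing. An inhibitor could alter the initial wounding, but the toxin binds on ice before the drugs are added, and E64 reacts poorly with ordinary thiols, making a direct effect on streptolysin O unlikely. Including each inhibitor in your calcium-free samples would cheaply confirm equal permeabilisation.

You might also wonder whether the effects are peculiar to toxin pores. That would require the proteases to act on something unique to those lesions. Pores and mechanical wounds share calcium entry and lysosomal exocytosis, so this is a reasonable model for choosing leads, even if later repair steps differ.

You could conclude that cysteine protease activity promotes rapid resealing in this system, since E64 raises the unrepaired fraction from 20% to 55%. Aspartyl protease activity appears to restrain it, since pepstatin A halves that fraction, provided the smaller difference holds across your three days. AEBSF gives no evidence of a serine protease role under these conditions. Follow up cysteine proteases first, including cathepsins B and L and calpains, and then aspartyl proteases such as cathepsin D.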